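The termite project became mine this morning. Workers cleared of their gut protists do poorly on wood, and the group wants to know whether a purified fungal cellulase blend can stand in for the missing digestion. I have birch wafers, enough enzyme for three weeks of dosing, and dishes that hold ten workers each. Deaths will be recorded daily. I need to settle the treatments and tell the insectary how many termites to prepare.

These workers extract little from wood, and cellulase is itself edible protein. Even after boiling, it might prolong life, so enzyme versus buffer could mix feeding with catalysis. I am extrapolating from one leaf beetle, and only a pilot will tell me whether termites respond similarly.

I will treat wafers with buffer, cellulase, boiled cellulase or an equal mass of albumin, keeping the wetting agent constant. A glucose group will test whether the product nourishes them. I must also assay both enzyme preparations.

Guessing 20% survival with buffer and 70% with cellulase, I will pencil in 45% for the protein controls. Using n ≈ 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)² for 80% power at a two-sided 5% level, separating 0.45 from 0.70 takes about 60 workers per treatment. If the controls reach 0.55, it takes 160. Assuming a within-dish correlation of 0.05 multiplies these numbers by 1 + 9 × 0.05, or 1.45.

In a Cox model clustered by dish, I will read catalysis from active versus boiled, and protein feeding from albumin versus buffer.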